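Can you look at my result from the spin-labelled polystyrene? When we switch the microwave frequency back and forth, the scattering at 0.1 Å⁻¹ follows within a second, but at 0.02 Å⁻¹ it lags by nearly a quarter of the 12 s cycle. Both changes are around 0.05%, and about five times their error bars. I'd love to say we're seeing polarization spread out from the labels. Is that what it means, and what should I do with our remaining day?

It could be, but I wouldn't claim it without a cycled blank. Some multiwire detectors have their own frame-locked modulation, as large as your signal, which survives subtracting the cycle mean. It can spread from beam leaking past the beamstop along the wires into low Q, shifting the apparent phase.

Fast changes at high Q and slower ones at low Q are what spreading should give. However, any response much slower than your switching lags by nearly a quarter cycle, so 3 s isn't necessarily a travel time. At five sigma, that lag is also uncertain by about 0.4 s.

Another alternative is a fast local signal plus slow bulk polarization, which changes the contrast of voids or other large features. That may involve spin diffusion without resolving the spreading. Next comes heating, because the two frequencies may deliver different powers and shift the temperature or helium level.

Your detector may be fine, so check your existing data: rows crossing any leaked beam should agree with strips avoiding it. Then run matched unlabelled polystyrene with identical microwave cycle, trigger, frames and beamstop, to comparable statistics. If it modulates, subtract its sine and cosine terms from the sample's at each Q and see whether the lag survives.

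Next, allow up to four hours for a heating control. If the beam is polarized, reverse the neutron spin: the signal linear in nuclear polarization should reverse, while heating and detector effects won't. Otherwise, switch between two frequencies outside the EPR line, with a similar difference in heat load. If a signal remains off resonance after blank subtraction, balance the powers.

Then minimize any leakage and try a longer cycle, say 48 s, interleaved with 12 s references. Each new setting needs its own blank. A true 3 s response will level off within each half cycle. Slow bulk buildup will keep ramping, grow roughly fourfold and still lag by nearly a quarter cycle. Record proton NMR alongside, since a low-Q signal that simply tracks it points to the bulk. Normalize frames by the monitor, because detector modulation in a beam spot can mimic a transmission change.

Use any remainder for statistics at intermediate Q. Save event data and fit a few broad Q bands. Response times rising smoothly towards low Q, roughly as 1/Q² for simple diffusion, would support spreading. Two fixed times with changing weights would favour separate local and bulk signals. Keep the controls even if time runs short, because five sigma leaves little room for subdivision.

If the lag survives them, you can report it as consistent with spin diffusion.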